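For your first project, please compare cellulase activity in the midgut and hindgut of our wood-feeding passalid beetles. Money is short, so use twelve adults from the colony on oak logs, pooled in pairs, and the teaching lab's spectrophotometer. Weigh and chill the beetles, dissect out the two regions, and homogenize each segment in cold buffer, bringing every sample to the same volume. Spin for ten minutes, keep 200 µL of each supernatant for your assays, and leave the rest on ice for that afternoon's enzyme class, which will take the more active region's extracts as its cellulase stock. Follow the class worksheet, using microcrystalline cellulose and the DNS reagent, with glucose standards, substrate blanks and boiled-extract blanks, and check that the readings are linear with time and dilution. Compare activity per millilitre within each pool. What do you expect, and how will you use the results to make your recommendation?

I expect the midgut extracts to be more active, though I would not bet heavily on it. The midgut holds secreted digestive enzymes that should stay in solution, whereas much of the hindgut's cellulose breakdown probably depends on microbes attached to wood fragments and the gut wall. Either way, microcrystalline cellulose is digested slowly, so the readings may be modest.

My main worry is that the spin could send those bound hindgut enzymes into the pellet. That would mislead me if I were deciding where the beetle digests most of its cellulose. But the class will use these very supernatants, on the same substrate and with the same worksheet, so anything lost in the pellet is unavailable to them too. Similarly, a larger segment could win just by putting more material into the fixed volume. That is a fair win, because students pipette by volume, and activity per milligram would tell me less about which tube to hand them.

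Sugars and brown pigments from the gut contents could pass for product in the DNS assay, but the boiled-extract blanks account for those, and the substrate blanks cover the cellulose. The time and dilution checks should reveal a plateau that hides a difference, or a signal too weak to trust. A few hours on ice seems unlikely to reverse the ranking, and comparing within pools removes much of the variation in beetle size and feeding.

I will run it as written, calculate the midgut minus hindgut difference in blank-corrected activity per millilitre for each of the six pools, and recommend the region that is consistently higher, reporting the result as soluble activity in these extracts. If the differences are small and mixed in direction, I will tell the class that either will serve, provided it gives a clear signal within their incubation time.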